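## Isolation stresses muscle stem cells

Dissociating adult mouse hindlimb muscle activates the stress kinases p38 and JNK in its stem cells within 40 minutes. Adding their inhibitors, SB202190 and SP600125, throughout isolation improves yield, survival, expansion in culture and engraftment of freshly sorted cells. With the usual inhibitor-free isolation, expect fewer cells, and only about half the proportion dividing by 48 hours.

The likely explanation is that these kinases activate the cells prematurely and reduce their survival. However, the drugs may also help through other targets, so other p38 or JNK inhibitors might not substitute.

## Inhibit throughout isolation

Full strength is 10 µM SB202190 plus 2.5 µM SP600125. Use both, since either helps in culture but only the pair enlarges colonies.

1. Harvest into HBSS/BSA with one-tenth-strength inhibitors.
2. Mince and digest at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II with full-strength inhibitors.
3. After 20 minutes, let fragments settle and move 1 mL of the upper phase into ice-cold HBSS/BSA with full-strength inhibitors.
4. Add 1 mL of fresh digestion solution with inhibitors to the fragments, digest for another 20 minutes and pool.
5. Keep full strength during red cell lysis, staining and sorting. Use one-tenth strength in washes.

Stopping at 40 minutes leaves PAX7 protein somewhat higher and more uniform than longer digestion. This timing and the halfway transfer are workable, but neither alone is shown to improve yield or function.

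## Where protection ends

The inhibitors do not prevent the large early loss of PAX7 protein or change Fos transcript levels, so neither indicates failure.

The engraftment benefit applies to injured, immunodeficient mice largely depleted of muscle stem cells. Benefit is not established for other hosts, aged or diseased donors, other enzymes or long digestions. Human yield may improve with the whole protocol, but the drugs' own contribution and any functional benefit are not established.

## Checking another preparation

Using several donors, split each sample between inhibitors and matched DMSO, keeping digestion and gates identical. Compare live yield per gram. Plate equal numbers without drugs, counting dead cells at 48 hours and total cells on day 4. This shows whether the drugs improve yield and growth, but not why.

Adopt them if they consistently help. Otherwise, compare phospho-HSP27 and phospho-c-JUN in cells fixed 40 minutes into digestion. If the drugs lower both, omit them. If not, repeat with fresh stocks.

## Deciding

Omit the inhibitors when studying the native stress response or fixing tissue before dissociation to capture quiescence. Ordinary isolation also suffices for fusion assays with plentiful mouse cells. When mouse cell yield, expansion or engraftment matters, use both inhibitors from harvest onward.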